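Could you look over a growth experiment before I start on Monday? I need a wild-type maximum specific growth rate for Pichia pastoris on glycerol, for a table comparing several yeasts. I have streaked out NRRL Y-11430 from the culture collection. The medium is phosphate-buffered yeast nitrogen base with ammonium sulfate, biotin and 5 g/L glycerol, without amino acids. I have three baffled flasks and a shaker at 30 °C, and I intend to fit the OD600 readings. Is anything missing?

Your plan is sound as it stands. The thing to check in a Pichia reference measurement is which strain is being called wild type. X-33 is sold under that label, but it descends from the histidine auxotroph GS115 and carries a defective His4 (C557G), along with over 70 other mutations. It grows slowly without histidine, so measuring its maximum rate requires histidine in both preculture and culture.

You have Y-11430, also called CBS7435, which is the unmutagenized ancestor. It makes histidine normally and is the right strain for your table, so use the medium you described.

1. Grow three precultures from separate colonies in the glycerol medium.
2. While they are still growing exponentially, dilute them into warm medium to an OD600 of about 0.1.
3. Read each flask hourly, diluting samples to stay within the photometer's linear range.
4. Take µ as the slope of ln(blank-corrected OD) against time over the straight portion.

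Report the mean and standard deviation together with the strain, medium and temperature.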